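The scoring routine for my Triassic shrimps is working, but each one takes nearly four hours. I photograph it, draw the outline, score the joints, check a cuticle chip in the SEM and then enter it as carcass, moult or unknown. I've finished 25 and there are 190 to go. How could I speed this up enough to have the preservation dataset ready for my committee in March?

I'd drop the routine cuticle chip and stop drawing every specimen. If you are checking endocuticle lamination, that criterion comes from lobsters. Thin-shelled moults can keep even the fine inner laminae, so lamination alone means "unknown". Your present routine needs about 760 more hours, and this could bring it under 200.

1. Test the shortcut on your finished 25. Hide their identities and reclassify them from muscle and joint scores alone, revising calls that rested on lamination. Species may differ, so check your existing SEM images against these new groups before trusting any cuticle feature.

2. Photograph in batches, with fixed lighting and the scale and specimen number in frame. Aim for ten minutes each, including a 365 nm UV shot. Look for muscle blocks or fibres, since cuticle can glow too.

3. Replace outlines with a few annotations on the photograph, and draw only the specimens you will figure. If you take measurements from outlines, a few landmarks in ImageJ should do.

4. Keep the joint scoring, but enter it directly into a spreadsheet with dropdown lists. Keep "not visible" separate from "disarticulated", and add muscle and confidence columns. After twenty minutes, flag the specimen and move on.

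5. Enter "carcass" when muscle is present. If your beds routinely preserve muscle, enter "moult" for a well-exposed, empty body, most confidently when only the carapace is missing. Otherwise, rely on joints plus evidence of quiet water and rapid covering, and accept more unknowns. Reserve the SEM for doubtful muscle, loading several chips per session at fixed magnifications.

6. Have a colleague score twenty to thirty blind, so that you can report agreement. Record the evidence for each call, and apply the same decision rules to the first 25.

At 35 minutes each, the first pass takes about 110 hours. Fifteen chips at an assumed 90 minutes each add about 23, and allow 30 for checks. That is about eight weeks at twenty hours a week, but time the next ten specimens to confirm it, and book the SEM now.

Work in random order within each bed or locality, rotating between them. If March arrives early, a representative hundred classified specimens will still give your committee the moult proportion to within about ten percentage points.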